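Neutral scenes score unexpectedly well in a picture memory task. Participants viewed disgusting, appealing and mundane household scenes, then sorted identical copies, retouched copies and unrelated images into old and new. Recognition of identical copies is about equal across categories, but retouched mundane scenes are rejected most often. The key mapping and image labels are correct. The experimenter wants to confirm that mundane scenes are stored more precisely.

**Possible cause:** Retouched mundane scenes may simply fail to remind people of the originals. That produces "new" just as spotting the edit does, even when identical copies are recognized equally well.

**Remedy:** Test fresh participants with a third answer, "similar," for images resembling a studied one. Score each person's categories as P(similar | retouched) − P(similar | unrelated), using unrelated images from the same category. Give "new" no credit as discrimination. Withhold the conclusion until then, because this score can put emotional scenes ahead where rejections put them behind.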